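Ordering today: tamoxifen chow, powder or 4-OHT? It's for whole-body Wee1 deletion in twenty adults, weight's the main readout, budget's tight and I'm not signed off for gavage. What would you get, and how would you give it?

Get 1 g of tamoxifen free base powder and give it intraperitoneally in corn oil, assuming you're signed off for injections. Twenty 25 g mice need only about 200 mg. Chow puts mice off eating and often costs them 10% or more of their weight, confounding your readout, while 4-OHT costs much more with no advantage here.

1. Dissolve at 20 mg/mL in sterile corn oil, shaking overnight at 37 °C in foil. Store at 4 °C and use within a week.
2. Record three days of baseline weights, always at the same time of day.
3. Inject 75 mg/kg daily for five days, about 95 µL per 25 g mouse. Warm the oil, alternate sides, and use a 25 or 26 gauge needle on a Luer-lock syringe so it can't pop off.
4. Treat Cre-negative floxed littermates identically, balanced by sex, because injected tamoxifen also causes a temporary weight dip. Add Cre-only controls if available.
5. Weigh daily for at least two weeks, track food intake, and give every group the same softened food. House any uninduced mice separately to avoid tamoxifen carryover.
6. Check recombination by PCR in several tissues about a week after the last dose, or at euthanasia if earlier.

Pilot this in two or three knockouts plus controls first. Wee1 is essential in dividing cells, so gut and marrow failure could cause rapid weight loss, possibly during dosing. Agree on endpoints with your vet, typically 15 to 20% loss or earlier for hunching, diarrhea or lethargy. Collect intestine and marrow early, since undeleted cells can repopulate them and hide the deletion. If the pilot declines too fast, try three doses, accepting more mosaicism.

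If you can't inject either, ask about voluntary feeding of tamoxifen in a sweetened milk and oil emulsion. Chow at about 400 mg tamoxifen citrate per kg is the last resort, with controls on the same diet.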